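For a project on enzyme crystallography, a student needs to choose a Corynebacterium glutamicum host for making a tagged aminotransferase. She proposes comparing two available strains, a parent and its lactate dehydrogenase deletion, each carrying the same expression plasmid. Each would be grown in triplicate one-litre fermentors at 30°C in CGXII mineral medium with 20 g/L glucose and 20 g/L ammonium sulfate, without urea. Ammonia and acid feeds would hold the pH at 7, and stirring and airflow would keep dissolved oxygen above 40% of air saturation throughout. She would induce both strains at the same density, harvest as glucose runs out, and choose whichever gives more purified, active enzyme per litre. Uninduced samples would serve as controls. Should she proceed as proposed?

Let's suppose one strain comes out ahead and ask whether anything could make it look like the better host when it isn't. Acidification is the first thought, since the parent can make lactate and the deletion strain should make very little. But the feeds hold both at pH 7, so neither gets an accidental pH advantage. Oxygen limitation could also separate them, except that dissolved oxygen stays above 40%, and a stirred litre should have no serious stagnant zones.

Leaving out urea makes me wonder about nitrogen, particularly as a strain producing more acid would receive more ammonia. However, 20 g/L ammonium sulfate supplies about 4 g/L nitrogen. The glucose might support around 10 g/L of dry cells, needing only a little over 1 g/L. Both strains have plenty, and the controller replaces urea's contribution to pH maintenance.

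What about growth rate? Harvesting at a fixed time could favour the faster strain, but she induces at equal density and harvests as glucose runs out, so they are compared at the same stage on the same carbon supply. One might still win by making more biomass, or through some unnoticed difference in its background. That would matter if she were claiming that losing lactate dehydrogenase improves expression. She only needs to choose between these two actual strains, and either advantage would still put more enzyme in her tube.

The readout could mislead if it counted insoluble protein or host aminotransferases in crude extract. She is measuring purified, active material, though, and the uninduced samples give a check on background. That is the quantity she needs to start crystallisation trials.

My expectation is that the strains will be close, because, as far as I know this organism, it makes substantial lactate mainly when short of oxygen. Triplicates could miss a small difference, but a small difference would hardly affect her project, and a tie means she can use either. I'm confident the comparison answers her practical question, so she should proceed as proposed.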